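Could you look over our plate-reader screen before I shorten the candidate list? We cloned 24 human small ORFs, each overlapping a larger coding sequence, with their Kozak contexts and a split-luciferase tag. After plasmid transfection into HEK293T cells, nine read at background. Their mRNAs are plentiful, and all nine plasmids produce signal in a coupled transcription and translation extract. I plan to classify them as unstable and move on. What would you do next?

Calling these nine unstable could discard proteins that your constructs barely made. Ribosomes can scan past an internal start cloned with only its Kozak context. Native sequence farther upstream can promote expression enough to outweigh the AUGs it adds. Your extract cannot settle this, because that benefit can be clear with plasmids, shrink with transfected mRNA, and reverse in cell-free translation.

1. For each candidate, compare your construct with one restoring everything from the relevant transcript's 5′ end, and with that long version with its upstream AUGs mutated. Keep tags and 3′ sequences identical.
2. Transfect the plasmids and measure both luminescence and mRNA. More light at similar mRNA levels implicates the leader.
3. Mutate the small ORF's own start to confirm that any recovered signal depends on it.
4. To test for skipping, tag the product of a downstream AUG in another frame. More of that product with less microprotein, at similar mRNA levels, suggests a missed start.

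Evidence for this effect is narrow, so leave each candidate unclassified until you have tested it.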